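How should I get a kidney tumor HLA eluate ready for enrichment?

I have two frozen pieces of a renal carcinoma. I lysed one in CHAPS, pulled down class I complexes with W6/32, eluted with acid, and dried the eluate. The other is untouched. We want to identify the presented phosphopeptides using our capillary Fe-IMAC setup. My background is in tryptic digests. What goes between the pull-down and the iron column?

**Accepted answer**

Clean the peptides on a hydrophilic interaction (HILIC) tip. The C18 you use for digests can let hydrophilic peptides escape while concentrating detergent and polymers that suppress ionization. Keeping its acetonitrile low to exclude β2-microglobulin costs hydrophobic peptides too. HILIC also lets you skip the molecular-weight filter.

1. Remove DNA, which can plug your capillary. Give the dried eluate 5 U Benzonase in 100 µL of 20 mM Tris (pH 8), 2 mM MgCl₂, for one hour at 37 °C. This may leave histones, so treat the second piece during lysis with 100 U/mL and 2 mM MgCl₂. Watch for EDTA, which ties up magnesium.

2. Add phosphopeptide standards to track recovery and esterification.

3. Spin 10 µL of polyhydroxyethyl aspartamide (12–20 µm, 200 Å) onto glass fiber in a tip at 350 × g.

4. Rinse with 100 µL each of 0.5% formic acid, binding solvent (90% acetonitrile, 20 mM ammonium formate, pH 3), 200 mM ammonium formate, and water. Equilibrate twice with binding solvent.

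5. Dry your sample, dissolve it in 10 µL of 200 mM ammonium formate, and add 90 µL acetonitrile. Load, then wash with 100 µL binding solvent.

6. Elute twice with 100 µL of 50% acetonitrile/0.2% acetic acid. Unbuffered formic acid would bring proteins along.

7. Dry, then dry twice from methanol. In a hood, add 80 µL anhydrous 3 M methanolic HCl for 15 minutes, dry, and repeat. This stops carboxylates binding iron. Going longer adds side products.

8. Check an unenriched aliquot for polymers, β2-microglobulin, and peptide abundance to choose your load. Apply that amount to Fe-NTA at 0.5 µL/min in 50 µL of 1:1:1 methanol/acetonitrile/0.01% acetic acid.

9. Search with +14.0157 Da on Asp, Glu, and C-termini.

Evidence for the advantage with phosphopeptides specifically is thin, so try both cleanups on a split eluate if you can spare it.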